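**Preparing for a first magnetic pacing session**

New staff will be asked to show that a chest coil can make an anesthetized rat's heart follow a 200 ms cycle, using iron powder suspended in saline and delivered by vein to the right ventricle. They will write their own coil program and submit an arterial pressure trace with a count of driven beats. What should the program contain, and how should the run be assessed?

Pace with short square pulses, and leave the field completely off for most of every cycle. Trying to retain the iron with a quarter-strength holding current, or with 40 ms gaps, all but eliminates capture in this preparation even though particles remain.

1. Give 15 mg of 7.6 µm particles, then gather them with a steady field of about 0.2 T and 42 T/m for 30–60 seconds, so that they are in place for pacing.
2. Change to 40 ms on and 160 ms off, a timing known to work.
3. Confirm that the current drops to zero, and use a low-coercivity core so that no field lingers.
4. Count synchronized pressure beats, since pulsing corrupts the ECG. Expect only 4–20 seconds of capture in most animals.
5. Follow any different program with these pulses, without reinjecting. Improvement tells you to switch. If neither paces, check load, magnet placement and field. Other outcomes need separate, freshly loaded rats, because fading penalizes the second program.

For your first session, use the step 2 timing and accept some washout.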